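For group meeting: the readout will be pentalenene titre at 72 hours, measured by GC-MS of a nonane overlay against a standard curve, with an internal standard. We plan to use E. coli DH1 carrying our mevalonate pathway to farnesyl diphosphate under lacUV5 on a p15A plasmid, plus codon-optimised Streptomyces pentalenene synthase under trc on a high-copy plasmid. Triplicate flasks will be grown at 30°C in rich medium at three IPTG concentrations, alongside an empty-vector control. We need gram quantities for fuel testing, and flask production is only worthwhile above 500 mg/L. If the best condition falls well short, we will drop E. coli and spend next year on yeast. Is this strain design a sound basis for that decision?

The decision requires a low titre to reflect the host, so any other cause of a shortfall must first be excluded.

The assay is an unlikely cause. Nonane can evaporate appreciably over 72 hours, but this tends to concentrate the product, and an internal standard added with the overlay corrects for it. Capacity is also ample, since 500 mg/L gives only 5 g/L in a 10% overlay.

Carbon is tighter. The target is about 2.5 mM pentalenene, and each molecule needs nine acetyl-CoA, equivalent to at least 2 g/L of glucose overall. Allowing for growth and overflow, 10 to 20 g/L is realistic, so unsupplemented rich medium could fall short with any strain.

The required rate averages roughly 10 nM per second. At an assumed turnover of 0.1 per second, this takes about 4 mg/L of active synthase, or 0.4% of cell protein in a culture containing 1 g/L. If production is concentrated in the first day and only a fifth of the enzyme is active, the requirement rises to about 6%. That is attainable, but codon optimisation and high copy number guarantee neither efficient translation initiation nor folding. The synthase could therefore be limiting, allowing farnesyl diphosphate to accumulate, inhibit growth and select for cells that have lost the pathway.

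The IPTG series would not resolve this, because lacUV5 and trc both respond to IPTG. Supply and consumption rise together, so all three conditions could share the same imbalance. The empty-vector control cannot show what a balanced strain would make. Since changing that balance can shift titres severalfold or more, even a large shortfall could belong to this construct alone.

The design can thus justify keeping E. coli, but not abandoning it. The comparison should use buffered medium with about 20 g/L of glucose or glycerol, and include a small panel that varies synthase expression independently, through stronger ribosome-binding sites and a solubility fusion. The move to yeast is justified if titre then plateaus well below 500 mg/L.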